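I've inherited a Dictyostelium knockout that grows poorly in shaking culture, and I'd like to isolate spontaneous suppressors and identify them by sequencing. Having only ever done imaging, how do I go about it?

Passage independent populations in shaking culture until faster growers take over, then look for genes or pathways mutated repeatedly in the knockout lines only. Dictyostelium is haploid, so recessive suppressors show up directly.

- Confirm the knockout, reclone it and freeze stocks. Image DAPI-stained cells after shaking, since large multinucleate cells suggest failed cytokinesis and give you a rescue assay.
- Expand about ten subclones on dishes, then shake each in 25 ml HL5 at 22 °C and 180 rpm. Passage and clone three wild-type lines identically to reveal ordinary culture adaptation.
- Count every two or three days, diluting to 200,000 cells/ml before they exceed 4 million. Change flasks each time to avoid selecting wall growth, and freeze samples fortnightly.
- When growth improves, which may take weeks to months, clone on Klebsiella lawns and retest both growth and the cellular defect.
- Sequence one clone per line, including the controls, and both starting strains at 40x. Use nuclear DNA from axenic cells and PCR-free Illumina libraries, because the genome is very AT-rich.

Ask your facility for point mutations, indels and copy number changes relative to each line's parent. A gene also hit in the controls probably reflects adaptation to shaking culture, even if it is mutated in every line. Group the remaining genes by pathway, since suppressors may hit a different member each time. Prioritise genes or pathways hit in several lines, then recreate the changes in the knockout with CRISPR.

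If cultures die out, alternate shaking with recovery on dishes. If nothing improves in three months, try REMI insertional mutagenesis, which tags the disrupted gene.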